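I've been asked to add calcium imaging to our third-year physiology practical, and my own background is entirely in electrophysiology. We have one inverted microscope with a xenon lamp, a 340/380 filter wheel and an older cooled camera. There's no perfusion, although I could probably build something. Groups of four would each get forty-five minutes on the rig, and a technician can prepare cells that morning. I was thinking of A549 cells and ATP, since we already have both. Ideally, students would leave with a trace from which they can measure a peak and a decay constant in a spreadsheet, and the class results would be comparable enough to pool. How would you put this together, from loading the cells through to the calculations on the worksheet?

A549 cells and ATP should work well, and you can skip perfusion. Pipette ATP into a static bath and let students fit the decline in its continued presence.

For the technician:

- Seed glass-bottomed 35 mm dishes two days ahead to reach about 70% confluence, allowing three per group.
- Load with 2 µM Fura-2 AM and 0.02% Pluronic F-127 in HEPES-buffered saline containing calcium and glucose, for 40 minutes at room temperature in the dark.
- Wash twice and leave for 20 to 30 minutes. Stagger loading so that dishes wait similar times, adding 1 to 2.5 mM probenecid if dye leaks.

On the rig, use a 20x objective that transmits 340 nm, collect at 510 nm, and take one ratio every one to two seconds. Start with 4 × 4 binning and 100 to 200 ms exposures, then fix the settings for everyone.

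Students select ten cells and a cell-free region, record a minute of baseline, gently add 1 mL of 200 µM ATP to 1 mL of bath, and record for four more minutes. This large addition mixes reproducibly. Allow ten minutes for setup, twenty-five for two dishes and ten for export. Give the first dish buffer alone before ATP as a mechanical control, and never restimulate a dish, because the receptors desensitise.

For the worksheet:

- Subtract background at each wavelength, then calculate R = F340/F380.
- Correct any drift, since the two signals can fade at different rates and bias τ. Fit an exponential trendline D(t) to the field average before any addition, extend it across the recording, and multiply each R by D(0)/D(t). Keep the final frames out of this fit, as calcium often stays raised.
- Calculate peak amplitude as maximum R minus mean baseline.
- Fit R = plateau + A × exp(−t/τ) using Solver, starting just after the peak. Alternatively, plot ln(R − plateau) against time over the early decline, where τ = −1/slope.
- Pool one mean per dish, since neighbouring cells are not independent.

Explain that τ reflects desensitisation and store depletion as well as clearance. Pilot it once, and if oscillations spoil the fits, use the field average or time to half-recovery. Include a five-minute unstimulated run to check that the correction leaves it flat, and drop that step if drift is negligible beside the responses. Keep the pilot traces for any group whose dishes fail.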